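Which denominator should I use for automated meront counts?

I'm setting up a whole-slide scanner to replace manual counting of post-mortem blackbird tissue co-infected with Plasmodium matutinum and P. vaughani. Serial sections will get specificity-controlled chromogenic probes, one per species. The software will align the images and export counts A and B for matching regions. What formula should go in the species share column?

Most people would enter A/(A + B). However, those probes can jointly stain fewer meronts than a genus probe in such tissue, and scanning won't restore missing stain. It is unclear whether sensitivity or missing targets are to blame.

Add a genus section on either side, in the same run, for every specimen. Average their counts as G. Keep your ordinary ratio where plentiful counts agree. For deficits consistently exceeding genus-slide scatter, ranges are the first option, though not proven on tissue. Provided the genus probe catches practically every meront, export A/G to 1 − B/G as the share and 1 − (A + B)/G as unassigned.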